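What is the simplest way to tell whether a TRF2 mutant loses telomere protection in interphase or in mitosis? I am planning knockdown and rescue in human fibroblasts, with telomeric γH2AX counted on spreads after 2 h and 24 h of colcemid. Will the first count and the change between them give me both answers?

Foci on a spread accumulate before and during mitosis, and look alike whenever they formed. Even 2 h can mislead you. In TRF2-depleted human fibroblasts, introduced Ser62 mutants already show metaphase foci by then, despite protecting telomeres in interphase.

For each new allele, count telomeric γH2AX in untreated interphase nuclei and compare with wild-type rescue, using knockdown alone as your positive control. Report the 2 h and 24 h counts separately, because their difference omits early mitotic damage. Reserve "interphase defect" for mutants whose nuclei have extra foci.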